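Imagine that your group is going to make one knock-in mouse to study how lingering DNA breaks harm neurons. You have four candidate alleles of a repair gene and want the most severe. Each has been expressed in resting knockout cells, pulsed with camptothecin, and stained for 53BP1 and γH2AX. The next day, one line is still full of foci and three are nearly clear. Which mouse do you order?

First run neutral comets on every line, especially the three that look clear. Foci show you a cell's response to damage, and in some genotypes they disappear while the breaks remain. Two markers from the same pathway can mislead you together. You could spend a year breeding the milder allele.

Include wild type, and include empty vector, because a dead enzyme may block backup repair and do more harm than an absent one. Try 25 µM camptothecin for an hour, adjusting until tails are obvious but unsaturated. Collect cells untreated, at washout, and after 24 hours without serum, each with a vehicle control.

Embed them, lyse them, and electrophorese for one hour at 0.5 V/cm in cold 300 mM sodium acetate, 100 mM Tris, pH 8.3. Keep apoptotic-looking comets in their own category, since dying cells cut up their DNA.

Now take treated minus control mean tail moment, and call it E. Do that in at least three independent experiments. E at 24 hours gives your ranking, and dividing it by E at washout gives the fraction remaining. Lines you cannot distinguish stay tied.

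Alongside, count foci at the same dose and times, with earlier points for kinetics. Call their decline clearance until you have physical evidence of repair.

What if the assays disagree? Force the chromosomes to condense. Fuse recovered cells with mitotic cells, about five to one, in 50% polyethylene glycol. Incubate with demecolcine for an hour at 37 °C, spread, stain with Giemsa, and count fragments above untreated levels. Persistent tails and fragments mean the foci missed real breaks.

We don't know how common such reversals are, and faulty signaling is still an untested explanation. Check that your alleles are expressed comparably, and remember that comets miss low levels of damage. Then order the mouse whose allele leaves the most broken DNA.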